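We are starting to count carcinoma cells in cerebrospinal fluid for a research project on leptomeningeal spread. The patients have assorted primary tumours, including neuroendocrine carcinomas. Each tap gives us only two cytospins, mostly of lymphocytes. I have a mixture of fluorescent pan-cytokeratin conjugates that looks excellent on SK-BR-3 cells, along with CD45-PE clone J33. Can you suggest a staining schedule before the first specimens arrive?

Use two staining steps. Your mixture suits cytokeratin-rich cells such as SK-BR-3, but neuroendocrine cells can carry so little that around 90% could go unseen despite broad isoform coverage. A secondary antibody adds the brightness they need.

Replace J33 with the IgG2a clone 5B1. J33 shares the primaries' IgG1 subclass and would make lymphocytes appear cytokeratin-positive.

Fix and permeabilise the cytospins. At room temperature, in PBS with 1% BSA, 0.05% Tween 20 and Fc block, incubate with unlabelled CK3-6H5, AE1 and AE3 (initially 5 µg/mL) for 30 minutes. Follow with IgG1-specific Alexa Fluor 488 anti-mouse secondary (10 µg/mL), 5B1-PE (about 1:11) and DAPI (0.5 µg/mL) for 20 minutes. Wash three times after each incubation, then count nucleated green cells lacking CD45.

Base thresholds on a dim line, donor leukocytes and a slide without cytokeratin primaries. Performance in spinal fluid needs checking, so spike about 10, 100 and 1,000 dim cells in replicate and assess linearity and percentage recovery (100 × detected / spiked). Cytokeratin-free cells remain undetectable.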